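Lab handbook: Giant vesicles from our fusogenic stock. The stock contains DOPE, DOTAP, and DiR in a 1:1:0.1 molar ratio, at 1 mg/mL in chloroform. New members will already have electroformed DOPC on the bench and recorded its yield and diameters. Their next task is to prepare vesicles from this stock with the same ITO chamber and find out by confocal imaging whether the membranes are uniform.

The essential change from DOPC is refrigeration. Without it, expect essentially no usable vesicles, even with plasma cleaning and extra voltage.

1. Spread 15 µL on nitrogen-plasma-cleaned ITO, then apply vacuum for 15 minutes to remove solvent.
2. Add a 1 mm spacer and 150 mM sucrose, which later makes the vesicles sink.
3. **Keep the chamber at 3 ± 1 °C throughout three hours of swelling, and verify this with a probe.** The stock is lamellar when cold. By 20 °C, this much DiR can cause neighboring bilayers to join, which probably stops them from lifting off. Our temperature is a working value and has not been optimized.
4. Increase the amplitude stepwise above the DOPC value in chilled runs. Record diameters too, because these conditions may reduce size.
5. Treat the coverslip with 1 mg/mL avidin for 10 minutes and rinse, so that vesicles adhere less.
6. Dilute into glucose of equal osmolarity and wait 30 minutes at 20 °C. Count only settled vesicles, since floating multivesicular objects are unusable.
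7. Image at room temperature. Keep vesicles with brighter fluid domains or motionless contours, because good preparations can show both.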